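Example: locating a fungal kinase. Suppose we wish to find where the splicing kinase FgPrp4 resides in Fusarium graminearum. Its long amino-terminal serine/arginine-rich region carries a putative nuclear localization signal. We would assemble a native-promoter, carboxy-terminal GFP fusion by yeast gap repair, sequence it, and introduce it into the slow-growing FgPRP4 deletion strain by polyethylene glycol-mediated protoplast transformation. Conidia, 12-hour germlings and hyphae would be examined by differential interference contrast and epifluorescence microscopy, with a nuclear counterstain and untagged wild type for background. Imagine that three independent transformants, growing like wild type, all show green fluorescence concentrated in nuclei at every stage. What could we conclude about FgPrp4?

Your untagged wild type accounts for autofluorescence, but it cannot tell you whether the fusion behaves like the native kinase. The tag could be cleaved, for instance, or ectopic integration could raise expression despite the native promoter. To mislead you, though, either would have to create nuclear enrichment. Free GFP spreads through both cytoplasm and nucleus, and excess protein would more likely spill into the cytoplasm. A carboxy-terminal tag also leaves the amino-terminal region intact. Agreement among three independent transformants makes an integration artefact unlikely.

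The other difference worth considering is that your recipient is a slow-growing deletion strain, in which faster-growing suppressors can be selected. Restored growth might then owe something to a background mutation. That would require either a suppressor already in the protoplast culture or separate full suppression in all three transformants. The first is possible, and is easily checked by confirming that recipient colonies regenerated without the construct still grow slowly. Complementation remains the simpler explanation, and even a suppressor would mainly weaken the evidence for function, since it would hardly send an otherwise cytoplasmic fusion into nuclei.

You could conclude that FgPrp4 is predominantly nuclear in conidia, germlings and hyphae, and that the fusion is evidently functional for vegetative growth. This fits its role in pre-mRNA splicing. It does not exclude a small cytoplasmic pool or show that the putative localization signal drives import, which would require mutating that signal or testing whether it can carry a reporter into the nucleus.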